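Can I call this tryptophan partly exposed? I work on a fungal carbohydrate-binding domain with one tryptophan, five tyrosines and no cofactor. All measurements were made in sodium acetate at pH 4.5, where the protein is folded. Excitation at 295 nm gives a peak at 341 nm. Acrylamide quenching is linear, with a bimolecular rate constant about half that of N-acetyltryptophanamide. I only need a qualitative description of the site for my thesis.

Go ahead with the ordinary analysis and describe the residue as partly exposed.

That reading becomes unsafe when some of a protein's tyrosines are ionized. Neutral tyrosine barely absorbs at 295 nm, but tyrosinate absorbs there and emits at 340-345 nm, where it can pass for a partly exposed tryptophan. Although free tyrosine has a pKa near 10.5, some proteins lower it to 7-8. Someone working near pH 8 should therefore measure a tryptophan-free variant before interpreting the peak or the quenching.

Your measurements were made at pH 4.5. The ionized fraction is 1/(1 + 10^(pKa − pH)), so even a tyrosine with a pKa of 7 would be only about 0.3% ionized. You have no reason to make a variant or introduce a tryptophan analogue on that account.

You can finish as follows.

1. Subtract the matching buffer spectrum and apply the instrument's wavelength correction before reading the peak.
2. Correct the quenching intensities for dilution and for acrylamide's absorption of the exciting light.
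3. Fit F₀/F = 1 + Ksv[Q], where F₀ and F are the intensities without and with quencher, and [Q] is its concentration.
4. Calculate kq = Ksv/τ₀ using the unquenched lifetime, and compare it with the value for N-acetyltryptophanamide in the same buffer at the same temperature.

If your numbers already include those corrections, you are done. A fully exposed tryptophan emits near 350-355 nm, while a buried one usually emits near 330 nm or below. Your peak lies between them, and the reduced but substantial quenching agrees with it. State the pH alongside the result, since your description applies to the protein under those conditions.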